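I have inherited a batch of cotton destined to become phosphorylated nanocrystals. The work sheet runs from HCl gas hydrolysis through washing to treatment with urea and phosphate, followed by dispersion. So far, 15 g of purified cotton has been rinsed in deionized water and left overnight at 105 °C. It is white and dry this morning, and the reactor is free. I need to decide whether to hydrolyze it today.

Most people would let the cotton regain some moisture and put it straight into the reactor. Is there any reason for me to wait?

Overnight drying would worry me if the fibre had been heated with urea and phosphate and left unwashed. Such material can look perfectly white yet blacken at once, and permanently, in HCl gas. Urea or its breakdown products appear to cause this, and driving them off takes two to three days at 105 °C, followed by weighing.

On my sheet, however, urea comes after hydrolysis. This purified cotton has only been rinsed in water, and clean cellulose tolerates the gas at room temperature. There is no reagent to decompose, so extra days of heating would gain me nothing.

I will go ahead today. I will blend the cotton, let it reach about 6% moisture in room air, and give it four hours at about 1.1 bar. It should retain 0.07–0.08 g of HCl per gram, a little over a gram altogether. Then I will flush the vessel, wash the solid and move on to phosphorylation.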